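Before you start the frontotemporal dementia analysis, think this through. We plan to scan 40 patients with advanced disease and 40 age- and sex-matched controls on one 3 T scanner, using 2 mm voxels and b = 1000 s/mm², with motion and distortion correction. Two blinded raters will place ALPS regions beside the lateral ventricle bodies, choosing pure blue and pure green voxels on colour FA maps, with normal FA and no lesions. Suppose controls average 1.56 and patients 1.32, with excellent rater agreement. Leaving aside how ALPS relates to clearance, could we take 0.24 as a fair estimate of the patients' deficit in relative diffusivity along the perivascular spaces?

ALPS divides left-right diffusivity by diffusivity along the other axis perpendicular to the main fibres, pooling projection and association regions. For me to read 0.24 as perivascular, the tissue's own contribution to that ratio must be the same in both groups.

One scanner, matching and the corrections deal reasonably with acquisition and demographic differences, and blinding limits rater bias. Enlarged ventricles could tilt the tracts or introduce CSF, but pure colours limit the tilt, and normal FA argues against enough free water or general radial swelling to explain a drop this large.

That leaves the assumption that a pure blue or green voxel would diffuse equally in both transverse directions were it not for perivascular spaces. Colour only tells me where the principal eigenvector points. A blue voxel can contain a minority of callosal fibres running left to right, or axons fanning in that direction, and either raises the numerator. Advanced frontotemporal dementia damages callosal and other white matter pathways, so patients could lose that contribution with their perivascular spaces unchanged.

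Would the FA criterion catch this? As an illustration, I can take diffusivities of 1.20 along the tract, 0.625 left to right and 0.40 on the remaining axis, in units of 10⁻³ mm²/s. The ratio is 1.56 and FA is about 0.51. Changing the transverse values to 0.555 and 0.42 gives 1.32, with FA about 0.52 and an identical hue. The entire difference fits within voxels that both raters would accept, and their agreement cannot reveal it. Perivascular fluid is also only a small fraction of a 2 mm voxel, and a tensor at b = 1000 cannot separate it from the surrounding tissue.

I would not take 0.24 as a fair estimate of the perivascular deficit, because there is a substantial risk that fibre architecture explains much or all of it. I'd report it as an ALPS index difference, and add multi-shell imaging to model crossing and dispersion before attempting any perivascular interpretation.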